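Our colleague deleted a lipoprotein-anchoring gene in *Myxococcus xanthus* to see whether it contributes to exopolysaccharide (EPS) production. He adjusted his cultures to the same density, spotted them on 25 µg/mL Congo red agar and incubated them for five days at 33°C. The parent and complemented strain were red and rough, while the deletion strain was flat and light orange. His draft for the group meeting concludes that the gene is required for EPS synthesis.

Measure survival on the dye before presenting that conclusion. Spread tenfold dilutions of each strain, in triplicate, on 1.5% agar with and without 25 µg/mL Congo red. Divide colony-forming units per mL on dye by those on plain agar. The parent's ratio divided by the mutant's is the fold sensitivity.

This matters because an anchoring defect may weaken the envelope enough for Congo red to inhibit growth, leaving little to stain. Matching starting densities does not prevent this, and dense spots can hide substantial losses. Restoring the gene would also restore dye tolerance, so the rescue fits either explanation.

Next, spot the strains and a known EPS-negative control on separate 0.5% agar plates containing 50 µg/mL calcofluor white or 20 µg/mL trypan blue. The control should stain poorly. Reduce either dye if it suppresses growth.

Lower survival with normal staining should be reported as Congo red sensitivity with no detectable EPS defect, allowing that plates can miss modest changes. Weak staining with both dyes despite comparable growth supports reduced EPS. He may find both defects.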